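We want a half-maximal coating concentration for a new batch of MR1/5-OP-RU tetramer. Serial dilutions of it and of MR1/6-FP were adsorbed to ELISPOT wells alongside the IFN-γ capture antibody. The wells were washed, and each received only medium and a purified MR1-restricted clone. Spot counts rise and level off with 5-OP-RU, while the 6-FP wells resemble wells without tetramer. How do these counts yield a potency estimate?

Start from how a spot arises. A T cell meets immobilized MR1 and secretes IFN-γ if its receptors are sufficiently engaged.

A second route opens when dendritic cells take up soluble tetramer, and there high doses of MR1/6-FP can stimulate, at least for one clone. These washed wells hold only T cells, so that route is absent and the flat control can be read at face value.

Let B be the spontaneous count and T the count at maximal stimulation. If a fraction f of the recruitable cells responds, the expected count is B + (T − B)f.

Approximate the odds of responding as a power of the coating dose d, so that f/(1 − f) = (d/EC50)^h, with slope h. Solving for f and substituting gives:

count = B + (T − B)/(1 + (EC50/d)^h).

Fit this to the replicate 5-OP-RU counts by nonlinear regression, checking B against the tetramer-free wells. Report EC50 with its confidence interval as a coating concentration, and present 6-FP as an ordinary negative control for direct recognition.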